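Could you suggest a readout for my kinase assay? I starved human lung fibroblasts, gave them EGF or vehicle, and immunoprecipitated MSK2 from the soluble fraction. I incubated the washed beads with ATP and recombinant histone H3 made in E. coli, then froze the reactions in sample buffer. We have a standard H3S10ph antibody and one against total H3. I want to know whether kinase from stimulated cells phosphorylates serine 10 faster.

Your standard antibody is the right probe. Many H3S10ph antibodies fail when the neighboring lysine 9 is dimethylated, which matters for a fibroblast's own histones because the EGF response can fall on those tails. Findings on that differ between labs, so check with a peptide-validated H3K9me2S10ph antibody alongside the standard one if you later examine chromatin. Your substrate, however, was made in E. coli and has no lysine 9 methylation, so you can proceed as usual.

1. Run a dilution series to find the linear range of each antibody.
2. Blot the EGF and vehicle reactions together, block with BSA, and probe for H3S10ph, total H3 and MSK2.
3. Include reactions without ATP, without added H3 and with control IgG beads to establish background.
4. Confirm with a short time course that product is still accumulating linearly at your endpoint.
5. Subtract background, divide H3S10ph by total H3, and adjust for the amount of MSK2 recovered.

Divide each result by the vehicle mean and compare across independent cultures. A reproducible increase indicates greater serine 10 kinase activity.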